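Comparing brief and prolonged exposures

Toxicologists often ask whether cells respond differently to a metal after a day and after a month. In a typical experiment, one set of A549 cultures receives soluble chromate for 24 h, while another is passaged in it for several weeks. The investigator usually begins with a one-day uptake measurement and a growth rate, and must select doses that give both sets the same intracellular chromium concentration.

The prolonged exposure should be measured first and the brief one adjusted to it. Because chromium is trapped as Cr(III), it might seem bound to accumulate until division balances uptake. In practice, passaged cultures can stabilise at roughly one third of the 24 h concentration, even when redosed and growing less than controls. A constant-uptake model can therefore be about sixfold too high. Crowding, medium depletion and adaptation are possible contributors, but the cause is not established.

Begin with a two-week pilot, sampled weekly to confirm a plateau. Standardise density at harvest, medium volume and time since the last dose. Express burden as chromium amount divided by total cell volume, subtract untreated background, and apply this relation:

Matching dose = acute test dose × chronic burden/acute test burden.

For a chronic dose of 1 µM, expect an estimate near 0.35 µM. Test acute doses from 0.1 to 1 µM at the chronic density, interpolate, and confirm the result in sister cultures at the end.

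These proportions rest on limited evidence in one cell line. They should not be assumed for nondividing cells, particulate chromates, other metals or feeding schedules other than twice weekly.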